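The inhibitor MG132 is used to hold dividing cells just after their chromosomes separate. Added at that moment, it arrests some human lines, whereas fly S2 cells carry on. They need a head start of 30–60 minutes, probably because they absorb it slowly. More generally, timing copied from a quick system can make a responsive one look unresponsive.

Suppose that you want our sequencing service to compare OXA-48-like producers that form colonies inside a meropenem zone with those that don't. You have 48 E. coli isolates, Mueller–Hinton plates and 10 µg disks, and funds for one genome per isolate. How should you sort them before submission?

Your second group is defined by a non-response, so it will collect anything slower than your protocol allows. Overnight incubation is the copied timing here, and late colony formers are your fly cells. Misfiling them would blur any genetic difference.

These producers can take 40 hours to reveal colonies that are invisible at 20. We therefore ask for photographs of the same plates at 18–20 and 40 hours, kept at 37 °C, with clear zones left unassigned in between. Unlike the fly case, the extra wait raises the question of whether the drug has worn off. Run a susceptible strain and a meropenem–avibactam disk (10 µg plus 5 µg) for all 40 hours, and check that their zones are clear before finalising your groups.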